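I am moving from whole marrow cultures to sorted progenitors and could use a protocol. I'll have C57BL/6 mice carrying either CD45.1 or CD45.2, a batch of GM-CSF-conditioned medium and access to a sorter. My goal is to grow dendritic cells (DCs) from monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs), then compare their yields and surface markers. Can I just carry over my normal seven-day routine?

Your routine fits the MDPs, but the GMPs need roughly three weeks, and that change matters more than anything else below. With this strain and medium, MDP-derived DC numbers crest inside the first week. GMP-derived numbers crest after the second. If you end everything on day 7, or even a couple of days later, perfectly productive GMPs will seem to have failed.

1. Sort MDPs and GMPs from CD45.1 marrow, and prepare filler cells from CD45.2 marrow.
2. In 48-well plates, put 500 progenitors of one type and 50,000 fillers into each well. Make an early set and a late set of replicate wells for each progenitor.
3. Grow them in DMEM-based medium with 7% fetal bovine serum and 3% GM-CSF-conditioned medium.
4. Every three to four days, take off half the medium and replenish with fresh GM-CSF medium.
5. Harvest the early set around day 7. This is your main MDP collection. Carry on feeding the late set however few DCs the early GMP wells contain.
6. Harvest the late set on day 21 for your main GMP collection. That date works, although it hasn't been pinned down as the optimum.
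7. At each harvest, stain for viability, CD45.1, CD45.2, CD11c, MHC II and your markers of interest. Multiply the live cell count per well by the fraction of live cells that are CD45.1+ CD11c+ MHC II-high to obtain the yield.

Report each yield with its harvest day. For surface markers, compare wells of equal age, because setting one lineage's peak against the other's confuses ancestry with time in culture. CD32b illustrates this. Early MDP-derived DCs mostly lack it and late GMP-derived DCs mostly carry it, yet MDP-derived DCs appear to carry it too by day 21. Assign origin by CD45.1, and set aside enough medium now to feed the late plates for the full three weeks.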